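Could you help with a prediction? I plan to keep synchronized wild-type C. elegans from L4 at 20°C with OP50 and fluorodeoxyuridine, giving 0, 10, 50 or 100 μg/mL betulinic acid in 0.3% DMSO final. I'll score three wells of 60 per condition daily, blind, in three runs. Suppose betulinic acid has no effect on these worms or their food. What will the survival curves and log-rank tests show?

My first thought is the solvent, since DMSO can alter worm lifespan. At 0.3% I would expect little effect, and every group, including the zero dose, receives the same final concentration. Any shift from DMSO, or from fluorodeoxyuridine, therefore moves all four curves together. To separate them, solvent exposure would have to vary with dose, which this design prevents. Nor can it mask anything when the compound is assumed to be inactive.

I then wonder about worms sharing a well. They share food and evaporation, whereas the log-rank test treats them as independent. With 180 worms per condition in each run, a chance difference of roughly a day could reach significance, so substantial well effects could produce extra small p-values. With even feeding, humidity and mixed plate positions, I would expect this to be modest, and it would not consistently favour one dose. Comparing wells within each condition will show its size.

I therefore predict four closely overlapping curves, with high early survival followed by a sigmoidal decline and medians of very roughly two to three weeks. Whole runs may differ by a few days, but there should be no reproducible dose ordering. Log-rank tests should mostly be nonsignificant, with p-values scattered widely. About one comparison in twenty will fall below 0.05 by chance, so nine uncorrected comparisons with control give roughly a one-in-three chance of at least one hit. That hit should fail to repeat, and an overall analysis stratified by run will most likely show no difference.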